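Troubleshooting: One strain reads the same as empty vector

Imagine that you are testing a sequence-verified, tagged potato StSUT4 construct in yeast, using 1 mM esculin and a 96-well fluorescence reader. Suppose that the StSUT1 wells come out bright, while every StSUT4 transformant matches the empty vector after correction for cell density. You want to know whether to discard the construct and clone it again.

Keep the construct for now. Working StSUT4 can sit at background with 1 mM esculin, and bright StSUT1 wells do not validate that negative.

Repeat with 8 mM esculin, fully dissolved at pH 5. Not every lab gets the same result, so include 1 mM on this plate too. At each concentration, run empty vector and samples containing 20 mM sucrose, which should roughly halve a real signal. Continue with the lowest concentration showing sucrose-sensitive uptake above background. If neither does, check plasma membrane localization and try radiolabelled sucrose before declaring the construct inactive.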